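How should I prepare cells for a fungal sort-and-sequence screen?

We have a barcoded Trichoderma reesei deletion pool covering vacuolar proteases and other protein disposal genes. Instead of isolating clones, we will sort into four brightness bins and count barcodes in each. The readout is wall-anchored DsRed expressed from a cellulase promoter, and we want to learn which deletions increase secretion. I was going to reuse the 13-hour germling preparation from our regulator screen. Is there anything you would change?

I would harvest much later. Protein disposal probably matters only once secretion is heavy, so good deletions could spread across your bins just like the parent at 13 hours. Give glucose-grown mycelium about 72 hours on 2% cellulose, then make protoplasts at 30 °C with 10 mg/mL lysing enzymes and 1 mg/mL cellulase in buffered 1 M sorbitol. They stay red enough to sort without their walls. Filter, then bin at low pressure. Support for this timing is limited, so first look for a tail above identically prepared parent cells, and verify hits in flasks.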